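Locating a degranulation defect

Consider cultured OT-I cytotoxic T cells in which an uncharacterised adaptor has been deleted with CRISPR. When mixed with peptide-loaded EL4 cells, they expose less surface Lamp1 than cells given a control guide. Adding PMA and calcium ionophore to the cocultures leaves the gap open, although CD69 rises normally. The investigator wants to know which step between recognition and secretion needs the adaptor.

These observations do not yet implicate the granules. The drugs bypass proximal TCR signalling, but alone they can give strong CD69 with only modest secretion. Robust degranulation still needs integrin-dependent target contact. Cells that cannot grip or pull may therefore resemble fusion mutants, even when their centrosomes polarise.

Measure Lamp1 and CD69 after 90 minutes with no stimulus, drugs (10 ng/mL PMA, 1 µM A23187), loaded targets, and both. For each genotype, calculate:

Target-dependent component = Lamp1 with both − Lamp1 with drugs alone.

Selective loss of this component suggests faulty contact. A weaker drugs-only response suggests faulty secretion, provided controls clearly exceed background.

Next, count conjugates by flow as a fraction of all T cells. If integrins are implicated, test adhesion to ICAM-1 and pulling on DNA tension probes. Pursue the granule machinery once contact proves intact.

The evidence comes mainly from cultured mouse cells and varies between laboratories. Check in your control cells that 10 µg/mL LFA-1-blocking antibody, compared with an isotype, removes the target-dependent component. Resistance leaves other integrins possible.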